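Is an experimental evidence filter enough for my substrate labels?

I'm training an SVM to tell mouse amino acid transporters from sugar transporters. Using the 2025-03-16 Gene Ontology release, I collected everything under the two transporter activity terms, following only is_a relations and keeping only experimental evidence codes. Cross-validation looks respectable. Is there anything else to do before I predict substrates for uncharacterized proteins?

Best answer: Yes, read the terms you collected. Evidence codes vouch for annotations, and the is_a relations above those annotations can still be wrong. Your release makes GO:0004970, the glutamate-gated ion channels, a descendant of GO:0015171. AMPA and NMDA receptors can therefore enter your amino acid class with excellent evidence, despite passing inorganic ions. Your SVM may learn that family easily and be rewarded for the wrong answer.

Print both roots and their descendants with definitions and directly annotated proteins. Wherever a term supplies proteins, ask, "Does this mean my substrate crosses the membrane?" If it doesn't, walk back toward the root, find the mistaken relation, and drop the misplaced term with all its descendants. Do that for GO:0004970, and recheck whenever you change releases.

Now rebuild from direct annotations to the surviving terms, as pre-expanded lists may preserve the mistake. Keep anything with separate, sound transport evidence. Finally, group the proteins by family, make sure the receptors have disappeared without taking familiar carriers along, and retrain. Use the corrected labels even if the score falls.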